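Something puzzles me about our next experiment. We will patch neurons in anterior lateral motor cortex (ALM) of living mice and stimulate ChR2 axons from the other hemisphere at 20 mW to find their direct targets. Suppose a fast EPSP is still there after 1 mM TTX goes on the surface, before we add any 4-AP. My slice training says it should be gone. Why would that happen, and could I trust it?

The reason is an open question. In intact mouse motor cortex at that power, topical TTX does spare some EPSPs while eliminating later ones. The spared responses are real glutamatergic synaptic potentials, abolished by topical 20 mM NBQX plus 30 mM AP5. It appears that they can persist without 4-AP, though that part is less firm.

You can use the response without explaining it. Confirm that spikes are blocked, then score that cell as connected.

The cells that go quiet need more attention. Their input was probably relayed locally, but could include weak direct contacts that depend on axonal spikes. Retest several with 100 µM 4-AP added to the TTX. If an EPSP comes back, use both drugs throughout calibration. If none does, work with TTX alone.

Also save pre-drug sweeps, using 2 ms flashes and a 400 µm spot, and measure from flash onset to 10% of peak. Once you've confirmed that the 5 ms ALM cutoff divides your groups, use it under the same light to infer connections in undrugged cells.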